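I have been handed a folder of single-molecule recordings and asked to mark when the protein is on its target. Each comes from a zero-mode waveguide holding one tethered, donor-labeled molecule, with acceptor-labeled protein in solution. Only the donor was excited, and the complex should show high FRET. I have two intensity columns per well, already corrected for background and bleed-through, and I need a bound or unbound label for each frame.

What else could brighten the acceptor? Protein stuck to the waveguide could, even with this illumination, and an efficiency cutoff would mistake that for binding. The donor would stay put, though, so I must insist that it drops.

After cutting donor blinks and bleaching, I'll take each molecule's upper donor plateau median as D0 and compute A × (D − D0)² from acceptor A and donor D. Wells differ in brightness, so every trace gets its own threshold, above baseline and below clear events. Anything higher is bound. Then I'll confirm that acceptor-only rises stayed unbound.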